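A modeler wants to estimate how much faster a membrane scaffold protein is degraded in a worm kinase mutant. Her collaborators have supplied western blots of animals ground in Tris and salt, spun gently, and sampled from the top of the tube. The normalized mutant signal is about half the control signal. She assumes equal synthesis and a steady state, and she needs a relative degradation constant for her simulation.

At steady state, the total amount T equals the synthesis rate divided by the degradation constant k. Equal synthesis therefore gives k_mutant/k_control = 1/R_total, where R_total is the mutant-to-control ratio of totals.

Her blots measure something else. Without detergent, even a gentle spin removes a share p with membranes, leaving S = T(1 − p). If the loading control partitions alike in both strains, dividing mutant by control gives:

R_supernatant = R_total × (1 − p_mutant)/(1 − p_control).

Halving the share that stays suspended thus halves the band. Inverting that ratio would double k even if degradation were unchanged.

She should obtain R_total directly from worms boiled in SDS sample buffer and loaded uncleared. To explain the existing blots, her collaborators should repeat the spin, resuspend each pellet to its supernatant's volume, and blot equal volumes beside saved input. The signals P + S should approximate that input, and p = P/(P + S). These shares need measuring in independent preparations and cannot be borrowed.

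Only a lower total justifies fitting faster degradation.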